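It is tempting to count every fluorescent spot that accumulates under an autophagy blocker as evidence of cellular recycling. Yet long exposures can change spot counts in cells unable to recycle this way at all, possibly by disturbing other processes. Any extra spots inflate the estimate.

Honey researchers have a similar difficulty. They destroy its peroxide with catalase and measure how much antibacterial power disappears. But catalase also blunts methylglyoxal, another active ingredient, so peroxide can receive too much credit. In both fields, the measured difference includes whatever else the reagent does.

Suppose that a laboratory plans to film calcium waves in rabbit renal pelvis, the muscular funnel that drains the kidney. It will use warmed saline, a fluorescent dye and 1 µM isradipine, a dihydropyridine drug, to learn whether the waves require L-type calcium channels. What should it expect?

Again, one reagent is being trusted to remove just one contributor. Isradipine also inhibits T-type channels, much as catalase reaches methylglyoxal. If those help to sustain waves, L-type channels will look more important than they are.

The waves may well vanish, though rabbits could differ from mice. In mouse pelvis, this dose abolishes detectable waves, while the same dose of its relative nicardipine spares their frequency and travel. The former may involve T-type block, and the latter may reflect Cav1.3, a less sensitive L-type channel. The evidence is thin.

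The laboratory should compare both drugs with a selective T-type blocker, TTA-A2, and solvent alone, in tenfold steps from 1 nM to 10 µM. If both dihydropyridines suppress waves below 1 µM, L-type dependence gains support. If only isradipine does, the waves should simply be called isradipine-sensitive.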